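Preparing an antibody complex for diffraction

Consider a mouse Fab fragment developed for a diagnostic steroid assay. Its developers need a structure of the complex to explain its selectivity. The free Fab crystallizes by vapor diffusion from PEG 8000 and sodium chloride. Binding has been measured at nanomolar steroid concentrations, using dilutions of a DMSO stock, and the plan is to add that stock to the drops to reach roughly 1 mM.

The telling detail is the jump from nanomolar to millimolar steroid. Neither a successful assay nor a transparent stock shows that so much hydrophobic material will stay dissolved in a salty drop. Diluted DMSO is a weak solvent for such compounds, and the resulting precipitate can suppress crystallization. Lowering the dose may leave sites vacant, so the stock solvent is the first variable to change.

One alternative contains 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 (v/v), buffered with 5 mM Tris-HCl pH 8.0. It probably acts through micelles that persist in the drop. Solid ligand is dissolved at 10 mM, for which the volume in microliters per milligram is 100,000 divided by the molecular weight. A drop of 1 µl Fab and 1 µl reservoir then receives 0.2 µl.

The generality of this formulation is unknown, and micelles may lower the free ligand concentration. Both solvents should therefore be tried in parallel, each with protein-free drops to test solubility and ligand-free drops to test protein tolerance. An omit map establishes binding. Where DMSO already yields the complex, it should be retained.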